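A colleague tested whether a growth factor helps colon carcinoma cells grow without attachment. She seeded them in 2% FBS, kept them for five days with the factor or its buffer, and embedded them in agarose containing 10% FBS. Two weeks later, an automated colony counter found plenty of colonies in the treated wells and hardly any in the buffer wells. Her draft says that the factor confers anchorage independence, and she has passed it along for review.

Colony counts can reflect the serum that cells received before harvest. Several days in low serum can leave a competent line almost unable to form colonies, even with 10% FBS in the gel. Her buffer control is properly matched, but it cannot show what these cells ordinarily do. Evidence for this suppression is limited to one line, so she should check hers directly.

She should repeat the experiment with buffer and factor in both 2% and 10% FBS, holding each level from seeding. All four arms should be harvested identically into 10% serum and embedded in triplicate at equal viable numbers. She should then divide colonies by viable cells plated and subtract buffer from treated efficiency at each serum level. Ratios to nearly empty wells are unstable.

The 10% buffer wells should be read first. If they grow while viable 2% controls do not, preculture lowered her baseline. If neither grows, she should check viability, the gel, and the line's competence. A gain confined to 2% may mean that the factor preserves an existing ability, whereas gains at both levels would support a broader effect.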